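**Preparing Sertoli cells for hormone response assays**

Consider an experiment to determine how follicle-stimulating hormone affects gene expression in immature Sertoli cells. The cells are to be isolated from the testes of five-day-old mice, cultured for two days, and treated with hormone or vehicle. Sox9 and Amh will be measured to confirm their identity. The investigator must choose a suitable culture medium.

The usual approach is to use standard medium and assume that XY cells will be male. That assumption fails for mouse embryonic stem cells in the fetal ovarian somatic cell protocol, which become female-like. There, 20 μM IWR1 is added on day 4, and a rise in Amh and fall in Foxl2 against vehicle are confirmed on day 8.

Neonatal Sertoli cells, however, acquired their fate in the embryo, so there is nothing to induce. Plate them in ordinary Sertoli cell medium without IWR1, check their purity by Sox9 staining, and proceed with the hormone treatment.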